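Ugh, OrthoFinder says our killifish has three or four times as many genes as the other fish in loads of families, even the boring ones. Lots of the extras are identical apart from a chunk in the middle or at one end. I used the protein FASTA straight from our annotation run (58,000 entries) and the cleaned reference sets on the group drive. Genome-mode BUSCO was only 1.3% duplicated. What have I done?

You've almost certainly given OrthoFinder every isoform of your killifish genes, while the cleaned references have one protein per gene. It counts each entry as a gene, and proteins that differ by one chunk are just what alternative splicing produces. Your 1.3% BUSCO duplication says the assembly itself is fine.

To confirm, look up a few of the extras in your GFF. They should share a parent gene, often with IDs ending in something like .t1 and .t2.

Keep the longest isoform per gene with AGAT's agat_sp_keep_longest_isoform.pl, then extract the proteins with gffread -y. Avoid deduplicating with CD-HIT, which can also collapse real paralogues. I'd expect roughly 20,000 to 28,000 proteins, with protein-mode BUSCO duplication close to your genome figure. If you're still well above 30,000, look for overlapping models given separate gene IDs, then for transposon proteins that escaped repeat masking.

Rerun OrthoFinder from scratch in a fresh input folder, so the old FASTA isn't picked up as another species, and redo anything built on the old counts. Keep the full isoform set, though, as you'll want it for RNA-seq work.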